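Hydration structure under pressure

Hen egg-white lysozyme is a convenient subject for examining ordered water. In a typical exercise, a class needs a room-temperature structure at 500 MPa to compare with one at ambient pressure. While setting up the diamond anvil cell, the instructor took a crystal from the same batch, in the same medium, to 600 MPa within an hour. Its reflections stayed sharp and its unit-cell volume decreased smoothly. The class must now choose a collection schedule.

Some protein crystals stop diffracting when driven through a conformational transition, apparently because their molecules end up in a mixture of states. When the desired pressure lies beyond such a point, it is worth resting a fresh crystal overnight well below it before continuing. The warning signs are a collapse in resolution and, often, a break in the curve of volume against pressure.

The instructor's crystal showed neither sign, although it was compressed continuously to beyond the pressure required. There is no loss of order to prevent, and an overnight stop would only use up instrument time.

The class should therefore follow the ordinary schedule. Raise a fresh crystal to 500 MPa at the pace already used, taking occasional short exposures to follow the unit cell. Wait until the pressure reading and lattice dimensions are constant, then record the full data set. Measure the ambient crystal in identical medium, so that differences in bound water can be attributed to pressure rather than to the surrounding liquid.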